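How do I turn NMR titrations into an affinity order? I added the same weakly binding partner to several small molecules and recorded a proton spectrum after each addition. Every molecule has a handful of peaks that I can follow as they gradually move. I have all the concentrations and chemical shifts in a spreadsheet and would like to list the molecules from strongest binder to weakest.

Each peak moves because fast exchange averages its free and bound positions. Some protons barely shift or give almost straight lines, producing unreliable Kd values that can flip your list. Diagnose this with individual fits, then fit each molecule's protons together with one Kd. Rank those values and include the per-proton range. The exception is disagreement among large, saturating shifts, which need separate apparent constants. Finally, remove each proton in turn, and call any order that changes probe-dependent. Verify important conclusions independently, especially for amino acids with nucleotides, where pooling remains unvalidated.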